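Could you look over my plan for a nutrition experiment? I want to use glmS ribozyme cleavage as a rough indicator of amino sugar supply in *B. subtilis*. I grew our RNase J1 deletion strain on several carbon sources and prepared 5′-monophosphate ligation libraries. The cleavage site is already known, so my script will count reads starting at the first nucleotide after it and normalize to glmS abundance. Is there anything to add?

Change the position you count, or even strong cleavage will score near zero. The ribozyme leaves an unligatable 5′-hydroxyl at your chosen nucleotide, +1. In your strain, an unidentified activity removes two nucleotides and leaves a monophosphate, so the signal appears at +3.

Count there and inspect downstream for further trimming. Then treat an aliquot of each RNA with kinase before ligation, which should recover +1. Compare media using original and shifted ends together in those libraries, since the fraction trimmed is unknown and +3 alone may not track cleavage proportionally.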